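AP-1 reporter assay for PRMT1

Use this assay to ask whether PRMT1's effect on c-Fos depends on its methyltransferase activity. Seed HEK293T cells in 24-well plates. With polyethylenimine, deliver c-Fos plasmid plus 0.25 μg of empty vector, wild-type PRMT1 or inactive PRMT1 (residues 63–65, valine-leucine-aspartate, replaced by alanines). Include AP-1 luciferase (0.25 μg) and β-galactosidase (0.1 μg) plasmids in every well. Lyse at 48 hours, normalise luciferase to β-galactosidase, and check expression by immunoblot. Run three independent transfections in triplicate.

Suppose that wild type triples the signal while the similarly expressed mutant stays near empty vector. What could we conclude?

c-Fos pairs with endogenous Jun proteins to drive luciferase from AP-1 sites, while β-galactosidase corrects for differences in transfection and lysate recovery. PRMT1 residues 63–65 lie in the motif that binds S-adenosylmethionine, the methyl donor, so replacing them gives a full-length protein that cannot methylate its substrates. Comparing it with wild type tests whether simply supplying more PRMT1 protein is enough.

A mutant could also fail because it is degraded, but the similar immunoblot signals exclude that explanation. Endogenous PRMT1 is present in every well and forms part of the shared baseline.

A threefold rise with wild type and little change with the mutant, consistent across the three transfections, therefore supports the conclusion that PRMT1 enhances c-Fos-driven AP-1 transcription through its methyltransferase activity. The assay does not identify which protein receives the methyl groups. Average the triplicate wells within each transfection, report fold change over c-Fos plus empty vector with n = 3, and compare wild type directly with the mutant, showing the blot alongside.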